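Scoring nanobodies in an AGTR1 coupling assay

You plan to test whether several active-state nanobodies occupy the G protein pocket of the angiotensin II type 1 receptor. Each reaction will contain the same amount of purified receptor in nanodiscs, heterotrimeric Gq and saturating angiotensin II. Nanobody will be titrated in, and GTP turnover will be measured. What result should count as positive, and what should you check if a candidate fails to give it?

Count a concentration-dependent fall in receptor-driven GTP turnover as positive.

There is a setting where this expectation fails. In agonist-secreting yeast, cytosolic active-state nanobodies increase the transcriptional output of a mutant AGTR1, so a screen there needs its direction measured first. The proposed explanations are delivery of more receptor to the surface and greater affinity for scarce agonist. Your reactions contain a fixed amount of purified receptor that is already saturated with agonist. Neither route can compensate for competition, and enough pocket binder will inhibit coupling.

Run and troubleshoot the assay in the usual way.

1. Establish the assay window. Compare Gq alone with Gq plus agonist-bound receptor, and choose a time within the linear range.
2. Preincubate receptor, agonist and nanobody before adding Gq and GTP. Keep the buffer composition equal across the titration.
3. Run an irrelevant nanobody at matching concentrations, along with a known pocket binder if you have one.
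4. Subtract the turnover of Gq alone, divide by the similarly corrected turnover without nanobody, and plot this fraction against nanobody concentration.
5. If the curve is flat, check that the nanobody is folded, soluble and able to bind this receptor preparation. Extend the titration well above both the receptor concentration and the expected dissociation constant. Lowering Gq can help reveal a weak competitor.
6. If turnover rises, test the nanobody preparation without receptor or Gq. Contaminating enzymes that hydrolyze GTP can mimic stimulation.
7. If turnover falls, test the nanobody with Gq alone and with the detection reagents, to exclude effects that do not involve the receptor.

Advance the candidates that give specific, dose-dependent inhibition, and confirm their binding site by competition with a known pocket ligand.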